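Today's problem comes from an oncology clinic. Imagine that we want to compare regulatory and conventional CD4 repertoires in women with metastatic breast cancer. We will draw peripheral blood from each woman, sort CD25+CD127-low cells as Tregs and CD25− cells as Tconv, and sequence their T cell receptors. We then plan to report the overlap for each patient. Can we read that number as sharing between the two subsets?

A clone counts as shared whenever its receptor turns up under both labels, so an overlap measurement depends on which cells each gate admits.

That causes trouble inside breast tumors. There, CD25+CD127+ cells can resemble activated Tregs and carry some of the same clones. Call them conventional on the strength of CD127, and those clones get scored as Treg–Tconv clones. For tumor tissue, you would keep those cells as a third population and calculate overlap with and without pooling them.

Now look at our samples and our gates. We are drawing blood, where the standard CD25+CD127-low and CD25− gates separate Tregs from Tconv cleanly. A double-positive cell has too much CD127 for the first gate and too much CD25 for the second. It enters neither tube. Whether such a cell is a converting conventional cell or an established Treg makes no difference to our count, and the patients' diagnosis doesn't change that.

So we proceed in the ordinary way. First, isolate the mononuclear cells and gate on live, single CD3+CD4+ cells. Second, sort the two populations as planned, and rerun a little of each to confirm purity. Third, sequence both fractions and apply one clonotype definition throughout, such as the same V gene, J gene and CDR3 nucleotide sequence. Fourth, bring the samples to comparable depth, because deeper sampling finds more shared clones. Fifth, for each woman, count the clonotypes found in both fractions and divide by the number found in either. That gives you her Jaccard overlap.

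Do we need a third tube or a second, pooled calculation? We don't, because there are no double-positive cells in our conventional fraction to take out. Keep the two gates, and report the number as overlap between circulating Tregs and Tconv.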